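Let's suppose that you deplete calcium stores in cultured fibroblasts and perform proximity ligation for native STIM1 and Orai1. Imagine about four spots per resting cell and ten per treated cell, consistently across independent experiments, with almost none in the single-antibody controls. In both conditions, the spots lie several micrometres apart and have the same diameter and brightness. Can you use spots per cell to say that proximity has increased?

Think about when a count lets you down. Signals too close to resolve are scored as one object. And with this protein pair, emptying the stores can produce bigger spots while their number barely moves. That outcome varies between laboratories, some of which see a clear rise in number, so you always check what your own spots are doing. If they were growing or crowding together, you would compare count, area and intensity in your controls before choosing among them.

Now look at what we have. Our spots are few and far apart, so we can easily tell each from its neighbours. They are also equally large and equally bright with and without treatment, so there is no change in size or brightness for the count to overlook. These are just the conditions under which counting is right.

So apply the same detection settings to both groups, count the spots in each cell, and compare the averages across your independent experiments. Report the rise as increased STIM1–Orai1 proximity after store depletion.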